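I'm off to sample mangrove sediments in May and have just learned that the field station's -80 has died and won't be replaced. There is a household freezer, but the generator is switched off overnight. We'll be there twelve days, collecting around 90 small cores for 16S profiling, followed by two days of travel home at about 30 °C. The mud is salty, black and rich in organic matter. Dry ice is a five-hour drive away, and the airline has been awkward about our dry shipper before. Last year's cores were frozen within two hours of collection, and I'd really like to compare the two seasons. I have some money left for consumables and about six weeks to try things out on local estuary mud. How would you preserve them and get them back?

Put the mud into DNA/RNA Shield at collection and bring it home at ambient temperature. Homogenise each core or depth slice, then shake about 0.5 g into roughly nine volumes in prefilled screw-cap tubes, taking duplicates. Keep them somewhere cool and dark, and skip the freezer, where they could thaw nightly.

If that costs too much, DESS (20% DMSO, 0.25 M EDTA, saturated salt, pH 8) is a good alternative. I'd avoid RNAlater, which can give poor recovery from humic sediments, and ethanol, which complicates flying.

Start the trial this week. Split three to five estuary samples between last year's freezing protocol, Shield and DESS, holding the preserved portions at 30 °C for fourteen days. Extract with last year's kit, checking compatibility first. Shield lyses cells, so extract the slurry without discarding the liquid. Compare yield, inhibition (neat versus tenfold diluted qPCR) and 16S profiles, then choose whichever sits closest to frozen.

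Preservation will be confounded with season, so be cautious about seasonal shifts resembling those in your trial. If you can arrange one dry ice delivery and a local lab to extract, freeze splits of ten final-day cores to measure that bias directly. Resequence some of last year's DNA alongside, too.

Check export and sediment import permits now, carry the safety data sheet, and pack the duplicates in separate bags.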